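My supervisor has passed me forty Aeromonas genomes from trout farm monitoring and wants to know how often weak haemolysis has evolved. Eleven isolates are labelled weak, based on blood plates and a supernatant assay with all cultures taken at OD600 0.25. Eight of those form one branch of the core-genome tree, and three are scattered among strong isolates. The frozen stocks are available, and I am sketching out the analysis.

The three scattered isolates have strong relatives and were tested in broth at only one low density. They could represent independent origins, or they could simply become active later. Brachyspira hyodysenteriae can do the latter despite faint plate zones. The evidence there is thin and may not carry over to Aeromonas, so I need measurements before counting origins.

I will retest those three first, alongside a member of the weak branch. Growth curves will give me an early and a denser harvest, each with independent cultures and matched strong and weak controls. Using washed sheep erythrocytes, with sterile broth and detergent controls, I will express supernatant activity as 100 × (sample − broth)/(detergent − broth) from the absorbances, diluting if lysis saturates.

An isolate stays weak only if it falls clearly short of the reference at both densities, after correction for multiple comparisons. If activity is still rising, I will sample later. If it reaches the reference, it becomes strong and density dependent. I must not relabel by tree position, since that could erase the very origins I am counting.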